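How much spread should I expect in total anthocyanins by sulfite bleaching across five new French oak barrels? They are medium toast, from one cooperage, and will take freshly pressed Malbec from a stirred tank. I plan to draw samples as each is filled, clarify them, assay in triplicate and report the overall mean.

Best answer: With any value obtained by subtraction, ask how much is left, because a slim remainder magnifies small differences between samples. After a year in oak, when about half the pigment may be polymerized, taking sulfite-resistant color from total pigment color probably does just that. Matched barrels can then show a coefficient of variation of 30–50%.

But that requires barrels whose contents have diverged, and you are sampling at filling. All five hold the same wine, which has had no time to respond to wood or to uneven oxygen entry, and most of its pigment is still bleachable. Expect only the assay's ordinary repeatability, just as if you had drawn five samples from the tank. Run your triplicates and report the mean as planned.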